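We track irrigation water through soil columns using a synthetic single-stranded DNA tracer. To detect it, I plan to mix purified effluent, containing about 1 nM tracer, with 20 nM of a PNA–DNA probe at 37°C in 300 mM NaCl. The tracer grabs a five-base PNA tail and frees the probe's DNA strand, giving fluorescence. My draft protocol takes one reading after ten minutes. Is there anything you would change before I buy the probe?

Make that tail ten bases long and wait longer. DNA displaces DNA from PNA far more slowly than all-DNA rules suggest, so your draft would catch only part of the signal. Speed keeps improving past six bases, yet at ten the rate constant k only nears 10⁵ M⁻¹s⁻¹.

Reaching 90% takes 2.3/(k × probe concentration). For 20 nM, that means about 20 minutes at best, or roughly an hour if k is threefold lower. Your sequence may differ, so follow pure tracer for two hours before fixing the reading time.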